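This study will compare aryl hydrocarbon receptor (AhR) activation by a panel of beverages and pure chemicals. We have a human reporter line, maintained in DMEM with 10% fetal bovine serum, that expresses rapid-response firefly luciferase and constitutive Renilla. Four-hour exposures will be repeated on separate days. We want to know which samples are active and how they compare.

Exposure. Primary data will come from rinsed cells dosed at 37°C in calcium- and magnesium-free phosphate-buffered saline (PBS). Dosing in growth medium could conceal activity, because even light-protected DMEM can raise the baseline by over two orders of magnitude, and fetal serum lowers it inconsistently.

Design. Beverages will start at 10% by volume, with pilot dilutions establishing non-toxic, subsaturating doses. Samples, vehicle and a known agonist will be solvent-matched and run in triplicate, with and without 10 µM CH-223191. Attachment will be checked before lysis.

Baseline. Because supporting evidence is sparse, we will compare vehicle in PBS, pure adult human serum and growth medium across days. An acceptable baseline will be low, stable and barely reduced by antagonist.

Outcome. Fold induction will equal each well's firefly/Renilla ratio divided by the mean vehicle ratio in that fluid. Antagonist suppression will support AhR dependence, although partial suppression will not exclude it.

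Interpretation. Key comparisons will be repeated in pure adult human serum and reported separately, since rankings can reverse. Hits will be confirmed by CYP1A1 mRNA, without inferring activity in people.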